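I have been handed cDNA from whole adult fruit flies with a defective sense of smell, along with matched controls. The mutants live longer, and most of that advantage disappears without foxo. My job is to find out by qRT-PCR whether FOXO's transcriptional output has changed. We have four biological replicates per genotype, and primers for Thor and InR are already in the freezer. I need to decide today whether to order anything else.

Each Ct will reflect one transcript pooled over every tissue, under the control of FOXO and other regulators. Active FOXO raises some transcripts and lowers others, and a given stimulus may move only a few. Thor and InR are both induced targets, so alone they could give me a false negative.

That happens in C. elegans daf-10 sensory mutants, which need their FOXO for long life but mainly show lowered repressed targets, with the standard induced reporters flat. The evidence is narrow and may not transfer to flies, so I must check.

I will order primers for several FOXO-repressed genes that recur across independent fly target lists. After normalizing to several reference genes, I will average −ΔΔCt separately for the induced and repressed classes. A coherent fall would be consistent with activation even if Thor stays flat.

If some candidates also respond to microbes, I will keep them, match rearing conditions and repeat the comparison in a foxo null background. Dependence requires a smaller effect there and a significant interaction in a two-way ANOVA on ΔCt. If nothing moves, I will profile genome-wide.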